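Anyone isolating epithelial cells from early rhesus placenta would expect prolonged digestion to bring out connective tissue, and would stop after a few rounds. But the later rounds can yield more and purer cells, possibly because the enzyme must get through surface material first. The best fraction goes in the bin.

Someone dissecting a crab's hormone stores loses material by accident. The small regions richest in the hormone that triggers molting break off readily, and the remnant suggests a massive release. Deliberately or otherwise, both workers leave behind something unlike what they keep.

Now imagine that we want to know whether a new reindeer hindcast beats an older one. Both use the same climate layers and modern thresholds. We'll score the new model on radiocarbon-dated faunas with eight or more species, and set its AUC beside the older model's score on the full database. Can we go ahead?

Only one side of this comparison has had material removed, so any peculiarity of that material will masquerade as a difference between models. Sparse faunas, like late digests, look dispensable. Like the crab's fragile patches, they may hold much of something we need, namely correctly predicted absences.

Where rich sites, including absences, gather in predicted-suitable areas, filtering can reduce specificity, the true skill statistic and AUC, while boosting sensitivity and precision. Our new model could lose unfairly. For reindeer that's a suspicion, borrowed from sparse antelope evidence, so check whether rich absences are predicted suitable more often than poor ones. Then score both models on identical sites, starting with all of them and raising the minimum one species at a time to eight, if numbers allow. Claim an improvement only if it holds across those cutoffs.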